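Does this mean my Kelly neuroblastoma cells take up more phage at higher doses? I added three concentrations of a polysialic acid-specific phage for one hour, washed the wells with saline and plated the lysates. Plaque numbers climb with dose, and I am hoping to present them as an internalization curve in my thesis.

Lysates pool surface-bound and internal phage, so binding alone could produce that climb. Proteases won't fully inactivate the outside particles, and acid can leave some while injuring cells.

Rerun it, bathing the cells in three successive five-minute changes of 37 °C medium containing 1 mg/mL polysialic acid. This outcompetes the cellular receptor, and five PBS washes remove the freed phage. At each dose, report lysed PFU minus PFU from identically processed, unlysed cells. The method is only narrowly tested, so check that your unlysed counts are comparatively low.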